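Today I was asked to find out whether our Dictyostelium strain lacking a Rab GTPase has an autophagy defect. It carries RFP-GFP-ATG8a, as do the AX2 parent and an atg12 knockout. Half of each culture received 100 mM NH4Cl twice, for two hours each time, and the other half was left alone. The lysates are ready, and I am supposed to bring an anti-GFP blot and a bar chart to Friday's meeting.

What should the bars represent? Plotting free GFP could give me three empty columns whatever the Rab does. Under this treatment, ATG8a can be removed while RFP-GFP survives whole, so the band I most need is near 54 kDa. I must not write it off as partial digestion.

I'll check the predicted sizes against our construct and image the entire 20–100 kDa region. An anti-RFP blot should pick up both the 54 kDa band and the uncleaved reporter near 70 kDa. The lower band should also be fainter in the atg12 lane than in AX2. I need that confirmation because the expected pattern rests on a single construct and treatment.

Each bar will be I54 / (I54 + I70), where I is the anti-GFP intensity minus background. Any 27 kDa signal joins both numerator and denominator only if my controls show that it requires autophagy.

If the treated Rab mutant scores below treated AX2, I'll check live cells. Red-only puncta divided by red-only plus yellow puncta should drop too, though perhaps by a different factor.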